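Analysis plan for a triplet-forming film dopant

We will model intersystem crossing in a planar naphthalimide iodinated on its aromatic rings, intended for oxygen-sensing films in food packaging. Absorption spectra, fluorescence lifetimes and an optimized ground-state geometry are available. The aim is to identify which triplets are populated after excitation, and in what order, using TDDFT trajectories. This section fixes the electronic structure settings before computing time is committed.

In flat, core-iodinated dyes, ππ* states have weak mutual spin–orbit coupling (SOC), but couple by hundreds of cm⁻¹ or more to high iodine lone-pair (nπ*) states. Those are charge-transfer states, which B3LYP can place over 1 eV too low while matching absorption. As mixing follows roughly (SOC/gap)², their position will be our main selection criterion.

**Reference.** We will obtain about ten singlets and ten triplets from ADC(2) at the optimized geometry, increasing the count until the iodine nπ* and lowest C–I πσ* and nσ* states are found. Carbonyl nπ* states will be labelled separately and retained.

**Candidates.** B3LYP, M06-2X and BHLYP will share the reference's triple-zeta basis and iodine pseudopotential. Both benchmark and trajectories will use the Tamm–Dancoff approximation.

**Assignment.** States will be aligned by orbital character. We will record energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, with c_ia the normalized amplitudes linking occupied and virtual orbitals. A Λ below 0.3 and a nearly degenerate singlet–triplet pair will support an iodine nπ* assignment.

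**Selection.** Any functional placing the iodine nπ* or σ* states far below the reference will be excluded, whatever its spectrum. The remainder will be ranked on energies and order in both manifolds. An S1 overestimate of around 0.4 eV will not disqualify a candidate, since absorption can be simulated separately.

**Dynamics.** The number of propagated states will be read from the table so that it covers the strongly coupled upper states.

**Geometry checks.** We will follow energies and SOC toward the excited-state minimum, with ADC(2) as resources allow, and through out-of-plane bending, which mixes iodine character into ππ* states.

**Limits.** Support for this approach comes only from iodinated BODIPYs, and close agreement with ADC(2) is not expected. We will repeat a subset of trajectories with another functional to assess sensitivity.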